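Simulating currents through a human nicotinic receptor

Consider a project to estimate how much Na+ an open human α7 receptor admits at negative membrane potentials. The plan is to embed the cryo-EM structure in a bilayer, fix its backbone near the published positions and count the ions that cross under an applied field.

Held this way, α7 rectifies strongly, admitting ions about tenfold more slowly than it lets them out. In the related channel ELIC5, relaxing the protein before restraining it restores inward conductance, although outward conductance overshoots. That makes relaxation the first thing to try for α7. Simulate the whole receptor for about 1 µs with agonist retained and without voltage or backbone restraints. Some pores collapse on release, so accept only open, hydrated snapshots after the RMSD levels off. Restrain the voltage runs to those, and judge both current directions against recordings.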